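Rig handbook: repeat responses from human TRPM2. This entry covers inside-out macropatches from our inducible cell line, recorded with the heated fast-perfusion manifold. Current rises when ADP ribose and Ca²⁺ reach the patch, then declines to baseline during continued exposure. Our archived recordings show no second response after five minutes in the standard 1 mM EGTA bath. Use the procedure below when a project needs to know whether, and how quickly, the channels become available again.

1. Wash with 10 mM CDTA, 140 mM Na-gluconate and 10 mM PIPES, pH 7.1, to reach low picomolar Ca²⁺. EGTA leaves about 1 nM, which apparently keeps inactivated channels trapped.
2. Exclude Mg²⁺ and ADP ribose. The first ties up CDTA, and the second stabilizes inactivation.
3. Sample from ten seconds to several minutes with sparse 1–2 s agonist pulses, because each pulse inactivates channels again. Expect only some current back.
4. Run equal EGTA and CDTA washes on the same patch, because the supporting evidence is only qualitative.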